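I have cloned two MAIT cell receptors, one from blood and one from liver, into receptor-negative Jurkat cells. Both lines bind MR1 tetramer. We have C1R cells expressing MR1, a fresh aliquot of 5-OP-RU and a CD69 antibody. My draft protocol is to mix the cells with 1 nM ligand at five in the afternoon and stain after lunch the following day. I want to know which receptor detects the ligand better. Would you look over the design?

The change that matters most is to mix the cells in the morning and stop them 4 hours later. Your schedule allows about 20 hours, long enough for the better line to level off and the poorer one to accumulate just as much CD69. Receptors about tenfold apart in early sensitivity could then appear tied.

Before plating, confirm that the lines carry similar amounts of CD3 and bind similar amounts of tetramer per unit of CD3.

Treat the C1R cells with 5-OP-RU at 0.0001, 0.001, 0.01, 0.1 and 1 nM. Combine 50,000 of them with 100,000 Jurkat cells, using three wells per condition. Add wells with vehicle-treated C1R cells and wells with the receptor-negative parent. Stimulate both lines with plate-bound anti-CD3 for the same 4 hours, because a longer control would let a sluggish line pass unnoticed.

At harvest, stain for viability, CD69, CD3 and CD20. Analyse live CD20-negative events to leave out the C1R cells, and plot CD69 fluorescence intensity and percentage positive against dose.

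Provided the anti-CD3 responses agree, calculate the difference between the receptors at a matched response:

Fold gap = dose needed by the weaker receptor ÷ dose needed by the stronger receptor.

Using 1 nM alone could rank the lines, but it would not give this number. If the anti-CD3 responses disagree, the gap may belong to the host cells.

The evidence for exactly 4 hours is slim, so run a small pilot at 2, 4, 6 and 20 hours before the full titration. You want the better line clear of background and still gaining CD69. Should the two receptors look alike there, try an earlier harvest or a CD3ζ phosphorylation assay before reporting no difference. Your original schedule is worth keeping for an optional second plate, which will show whether the poorer line catches up.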